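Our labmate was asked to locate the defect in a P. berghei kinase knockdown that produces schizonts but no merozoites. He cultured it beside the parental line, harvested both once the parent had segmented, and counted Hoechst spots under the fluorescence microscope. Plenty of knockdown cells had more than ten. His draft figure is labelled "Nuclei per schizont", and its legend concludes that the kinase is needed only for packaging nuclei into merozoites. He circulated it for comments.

The legend goes beyond what was counted. Plasmodium segregates chromosomes without opening the nuclear envelope, and its final nuclear division comes with segmentation. His arrested cells could thus contain many DNA foci in far fewer nuclei. The key repair is to count Giemsa nuclei and Hoechst foci separately. I recommend repeating the experiment as follows.

1. Make Giemsa thin smears every two hours, continuing past parental maturation to catch a delay. Count nuclear bodies, and note merozoite formation separately.
2. At a late smear time point, incubate an aliquot of each culture with Hoechst 33342 for ten minutes at 37°C. Label these counts "Hoechst foci".
3. Assess replication by flow cytometry, comparing the Hoechst histograms and mean intensities of the schizont populations.
4. Start with 100 schizonts per stain and line in each of three independent experiments. Group both counts as 2–5, 6–10 and more than 10. Check the top group against the mature parent, which should typically make 12–13 merozoites.
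5. Confirm that the stains roughly agree in segmented parental cells. If they do not, fix the scoring first.
6. Compare knockdown with parent within each stain, and then combine the evidence.

When both counts are low, reduced DNA content points to unfinished replication, whereas normal content points to impaired segregation. Normal content with abundant foci but few Giemsa nuclei suggests segregation without the final nuclear division. If that division alone fails, he should expect up to roughly two foci per nucleus, enough to leave the top group nearly empty by Giemsa yet well filled by Hoechst. His packaging explanation is favoured only if all three measurements are normal.

Support for interpreting such a mismatch is still thin, and Giemsa may merge separate nuclei that lie close together. He should show both counts, say which arrest they are consistent with, and image the envelope before claiming that division succeeded or failed.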